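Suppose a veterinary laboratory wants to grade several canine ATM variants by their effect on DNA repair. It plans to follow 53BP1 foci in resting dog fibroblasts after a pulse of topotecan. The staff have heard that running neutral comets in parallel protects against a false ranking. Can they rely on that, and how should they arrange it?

Run both assays on every line under one treatment, including lines whose foci disappear. Without this comparison, a severe mutant can pass as mild. In quiescent human cells after camptothecin, foci place TDP1 H263A well ahead of H493R in repair, whereas comets after twice as much drug place it behind.

The check is sound because comets register broken DNA itself, and a shared treatment removes dose as a source of disagreement. It is informative even if, as is quite possible, the dog cells show no conflict.

Choose a topotecan dose at which foci can be counted and tails measured. Treat variants, wild type and a deficient control in the same format, sampling before exposure, at drug removal and a day later. Run comets for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3, and refer tail moments to each line's untreated sample. Fragment counts after premature chromosome condensation provide a second physical test of any conflict.

The laboratory should keep foci where the assays concur, and grade by comet wherever tails remain after foci have gone.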